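Can a measurement be repeatable and still describe something that the experimenter created? The stain SiR-actin outlines living HeLa cells, but can also make their membranes bulge, probably because it stabilises actin filaments. Division may stay on schedule while the shapes being measured are distorted.

Similarly, the fluorescent reporter Utrophin-GFP displays actin in migrating fly fat cells while slowing them, probably by making their internal scaffold too stable. Their unperturbed speed has to be found by following nuclei in animals lacking the reporter.

Both probes alter the machinery on view, as only an independent comparison can establish.

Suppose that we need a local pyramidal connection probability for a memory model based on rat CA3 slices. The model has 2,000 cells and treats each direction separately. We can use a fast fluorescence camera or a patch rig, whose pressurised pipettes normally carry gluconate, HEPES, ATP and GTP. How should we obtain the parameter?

The familiar route brings a reagent to the working structure in every sample. Any effect it has will recur faithfully, and repetition will only make the wrong value more precise. Pipette solution takes the place of the stain, and stable recordings offer the same false comfort as punctual division. The model could inherit too few connections and wrongly appear unable to recall memories.

In rat CA3, whole-cell recording can conceal pyramidal connections, possibly because ATP and GTP escape during approach. It detects 1% or less, whereas nucleotide-free patching or voltage imaging detects 4–5%. Before accepting sparse wiring or axon loss, interleave standard and ATP/GTP-free internals in separate matched slices, with about 500 directions each, and monitor rundown. Cross-check by imaging a soma-targeted voltage indicator at 1 kHz, expecting to miss weak connections. Meanwhile, use 0.05 per ordered pair as a probable underestimate, and test the model from 0.01 to 0.15.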